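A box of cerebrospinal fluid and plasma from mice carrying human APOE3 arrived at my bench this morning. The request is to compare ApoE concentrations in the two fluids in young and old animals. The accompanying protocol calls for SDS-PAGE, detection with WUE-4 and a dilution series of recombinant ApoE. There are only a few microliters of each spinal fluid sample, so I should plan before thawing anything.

ApoE in cerebrospinal fluid is generally more sialylated than ApoE in plasma. Since sialylation lowers the WUE-4 response even on unfolded protein, the spinal fluid could read falsely low. The recombinant curve cannot fix a response that differs between samples, and I cannot assume that age leaves the sugars alone.

Above all, I must not put everything straight into SDS, which could disable the neuraminidase I need. I will dilute each fluid in digestion buffer and share it equally between two tubes, only one of which gets broad-specificity neuraminidase. Both will spend an hour at 37°C and then run on the same gel. Concentrations will come from the digested lanes, adjusted for dilution. Dividing summed digested signal by summed mock signal will give each sample's gain.

Using pooled spare material, I will first establish that the upper bands collapse, that doubling the enzyme adds nothing and that detection stays linear. Enzyme alone gets a lane too.

The support for this correction comes from liver cell cultures, so my own pairs must show how much it matters in mouse fluids.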